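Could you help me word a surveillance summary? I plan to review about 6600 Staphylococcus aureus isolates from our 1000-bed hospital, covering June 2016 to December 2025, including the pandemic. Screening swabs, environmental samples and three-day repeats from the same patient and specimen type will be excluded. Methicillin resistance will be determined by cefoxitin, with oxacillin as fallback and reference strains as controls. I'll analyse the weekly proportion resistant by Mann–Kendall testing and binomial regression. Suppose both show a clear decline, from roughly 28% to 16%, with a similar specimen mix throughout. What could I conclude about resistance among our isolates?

Let's start with our fraction: resistant isolates over all eligible S. aureus isolates. Could pandemic swings in patient numbers manufacture its decline? If admissions halve and both resistant and susceptible isolates halve, we get the same proportion, just with less precision, which binomial regression allows for. Volume alone cannot take us from 28% to 16%.

What about a change in who was sampled? Suppose we had two patient groups, with 40% and 10% resistance. We would need the first to fall from 60% to 20% of isolates to explain the whole drop. That is a large shift to sustain beyond the pandemic, and the similar specimen mix makes it less likely. Even then, the decline among our isolates would be real, and only its explanation would change.

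So we can conclude that methicillin resistance became less common among our isolates, and write: "Among approximately 6600 clinical S. aureus isolates collected from June 2016 to December 2025, the proportion resistant to methicillin declined from about 28% to 16%, a fall of 12 percentage points (about 43% in relative terms). Mann–Kendall testing and binomial regression both supported the trend, and specimen mix remained similar." Infection rates per patient and the cause of the decline are separate questions.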